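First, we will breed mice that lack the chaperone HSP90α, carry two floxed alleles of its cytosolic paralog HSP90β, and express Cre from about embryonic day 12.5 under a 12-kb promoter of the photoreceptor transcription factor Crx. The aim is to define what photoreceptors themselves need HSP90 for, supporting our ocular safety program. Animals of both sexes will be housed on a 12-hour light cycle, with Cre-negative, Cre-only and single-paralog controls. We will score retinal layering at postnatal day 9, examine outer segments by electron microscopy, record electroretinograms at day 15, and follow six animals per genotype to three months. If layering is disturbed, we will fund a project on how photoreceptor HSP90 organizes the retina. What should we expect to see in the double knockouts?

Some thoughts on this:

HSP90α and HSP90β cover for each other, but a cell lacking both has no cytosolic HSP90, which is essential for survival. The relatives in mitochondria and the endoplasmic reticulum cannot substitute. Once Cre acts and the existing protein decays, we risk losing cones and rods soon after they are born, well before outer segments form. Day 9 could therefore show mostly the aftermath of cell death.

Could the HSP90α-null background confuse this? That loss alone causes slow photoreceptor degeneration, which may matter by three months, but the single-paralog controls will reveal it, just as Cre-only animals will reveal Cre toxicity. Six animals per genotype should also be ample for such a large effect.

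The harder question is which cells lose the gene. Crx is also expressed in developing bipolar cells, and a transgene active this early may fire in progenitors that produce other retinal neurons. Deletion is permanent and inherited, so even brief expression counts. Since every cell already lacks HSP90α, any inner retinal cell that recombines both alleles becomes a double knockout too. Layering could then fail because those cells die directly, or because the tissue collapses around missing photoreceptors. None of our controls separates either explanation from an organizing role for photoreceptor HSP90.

Nor would the healthy single knockouts warn us of deletion farther afield. Could a 12-kb piece of regulatory DNA be active in the neighboring pigment epithelium, or outside the eye altogether? Losing HSP90 there could damage the retina indirectly and make the whole mouse ill.

Our set-up only raises that suspicion. It took experiments to show that this driver really does recombine in the epithelium and brain, and that whorls, stunting and shortened life can follow. The much larger BAC-Crx-Cre leaves the epithelium alone, and generally leaves layering and growth intact even when outer segments fail. Support for this is limited, and the tissue responsible for the whorls remains unproven.

The planned double knockouts will probably have disturbed layers, no proper outer segments and very weak electroretinograms, and may die before three months. We can be fairly sure that they cannot settle the funding question. We should switch to BAC-Crx-Cre before deciding, confirm its range with a reporter, and stain for cell death so that collapse is not mistaken for failed organization.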